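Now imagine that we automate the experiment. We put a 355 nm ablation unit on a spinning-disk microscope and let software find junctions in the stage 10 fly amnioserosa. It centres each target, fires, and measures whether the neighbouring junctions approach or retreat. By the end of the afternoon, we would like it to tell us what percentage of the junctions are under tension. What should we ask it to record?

Ask it to record the nuclei too. In this tissue, neighbouring junctions usually move into the cut. Now and then they move outward, and that goes with cutting the nucleus underneath. We have this from an observed association, with no purpose-built comparison, and you should still design around it.

Why doesn't precise targeting save us? Because many of these nuclei extend beneath the cell next door, and the beam can do damage below its focus. Our software could centre a junction perfectly, strike a nucleus, and call the result tension.

So put a nuclear marker in the second channel. Have the microscope take stacks in 0.3 µm steps, and compare projections from 0.8 seconds before and 4.8 seconds after each shot. Give it uncut tissue to measure drift, and germband cuts to show true recoil. Above all, have every shot marked as hitting or missing a nucleus, and inspect each outward case yourself. Then calculate your percentage from the misses alone, and put the hits in a separate table.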